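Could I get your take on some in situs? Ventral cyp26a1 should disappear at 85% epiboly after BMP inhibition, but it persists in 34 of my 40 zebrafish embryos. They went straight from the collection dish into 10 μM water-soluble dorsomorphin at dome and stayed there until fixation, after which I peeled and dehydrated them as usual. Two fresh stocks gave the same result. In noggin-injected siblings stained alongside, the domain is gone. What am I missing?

I'd suspect the chorion first. You peeled after fixation, so it was on throughout treatment, which can greatly weaken the response to water-soluble dorsomorphin, probably by limiting uptake. The noggin siblings validate the readout, and two stocks make a bad preparation unlikely.

Dechorionate live embryos before dosing and treat them in glass, alongside intact siblings to confirm the cause. Include untreated dechorionated controls. With chorions off, 10 μM from dome should remove ventral cyp26a1. Score that domain specifically, since the margin and anterior neurectoderm also express it.

Stain some for pSmad1/5 at shield, with noggin as your benchmark, and keep a few overnight, expecting moderate dorsalization. If pSmad stays high, start during early cleavage and buffer the medium to pH 7.4 with HEPES, because acidic E3 reduces entry of this weak base. Then try 20 to 40 μM, or switch to 1 to 5 μM DMH1. I wouldn't interpret the remaining cyp26a1 until pSmad is clearly reduced.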